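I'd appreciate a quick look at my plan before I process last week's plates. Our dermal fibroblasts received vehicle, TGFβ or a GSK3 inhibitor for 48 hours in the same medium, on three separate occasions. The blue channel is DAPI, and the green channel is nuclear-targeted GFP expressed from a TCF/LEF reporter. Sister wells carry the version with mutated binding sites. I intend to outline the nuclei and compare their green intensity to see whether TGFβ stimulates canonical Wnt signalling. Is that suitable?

Go ahead and compare nuclear GFP intensity. Nuclear brightness becomes a problem when the signal is β-catenin itself, since TGFβ can build that protein up all over a fibroblast without inducing Wnt targets. Such staining calls for dividing nuclear by cytoplasmic intensity in each cell. Your green signal is a product of TCF/LEF-driven transcription, so its amount is already the relevant readout. Its distribution would mostly reflect the targeting tag.

1. Segment on DAPI, measure mean nuclear GFP and subtract background, making sure the images are unsaturated.
2. Average the cells for each condition on each occasion, and normalise to the corresponding mutated reporter to account for nonspecific changes in expression.
3. Compare each treatment with its own vehicle, counting the three occasions as your replicates.

Provided the GSK3 inhibitor gives clear induction, read a rise with TGFβ as activation and a flat result as no detectable activation at 48 hours. Laboratories disagree about TGFβ's effect on this pathway, so verify the outcome in your line with AXIN2 qPCR.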